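Dear student,

An antibody assay for the HIV protein Gag is meant to tell us how many particles cells release. With a drug that keeps Gag off membranes, the reading can climb as particle release collapses, probably because soluble Gag also registers. An assay blind to the difference between two fates reports their sum.

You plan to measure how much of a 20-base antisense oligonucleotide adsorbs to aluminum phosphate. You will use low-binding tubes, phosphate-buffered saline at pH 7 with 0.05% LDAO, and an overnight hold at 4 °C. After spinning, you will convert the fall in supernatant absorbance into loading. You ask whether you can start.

Your readout also merges fates, since anything that leaves the liquid lowers it equally. Adsorbed strands answer to the particles, and strands lost in other ways to the soluble Gag. Your negatively charged adjuvant should bind little, so such losses could make a poor carrier look useful.

With CpG oligonucleotide, 0.05% LDAO can cause just such a loss, probably through precipitation, in neutral saline and without cloudiness. Reports are mixed even for CpG, so for your strand this is only a suspicion. Settle it by holding and spinning aluminum-free samples with and without LDAO, then reading each against its own blank. Don't rely on a detergent-containing control alone, as it would be vulnerable too. Start if the two agree within replicate error. Otherwise, cut the detergent until they do.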